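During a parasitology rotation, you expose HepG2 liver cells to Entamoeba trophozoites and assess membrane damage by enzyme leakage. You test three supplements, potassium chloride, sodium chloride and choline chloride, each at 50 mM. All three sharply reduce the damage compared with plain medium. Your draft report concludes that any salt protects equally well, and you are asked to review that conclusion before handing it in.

**1. Does similar protection establish equal potency?**
No. Sodium and choline chloride can be inhibitors in their own right, and a dose this high can mask a severalfold advantage for potassium.

**2. What experiment belongs in the report?**
Build a dose-response curve for every supplement, starting near 1.5 mM and doubling to about 50 mM. Compare their half-inhibitory concentrations. Control values dependably higher than KCl's point to potassium selectivity.

**3. How would you confirm that reading?**
Repeat the series with potassium sulfate at half the molarity. A curve matching KCl's ties the extra potency to potassium.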